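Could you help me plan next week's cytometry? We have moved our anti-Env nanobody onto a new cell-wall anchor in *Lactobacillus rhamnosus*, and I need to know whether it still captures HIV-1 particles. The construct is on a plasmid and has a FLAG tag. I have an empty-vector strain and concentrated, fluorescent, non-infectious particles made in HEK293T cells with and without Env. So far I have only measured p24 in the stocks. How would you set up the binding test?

Most people would block with albumin and treat the Env-deleted particles as the blank. That could make a good anchor look poor, because those particles can adhere to lactobacilli more readily than Env-bearing ones. They carry HEK293T glycoproteins that probably engage bacterial lectins, and albumin does not compete for sugar-binding sites.

Your most important preparation is therefore the buffer. Dissolve methyl-α-D-mannopyranoside at 9.7 mg/mL (50 mM) in PBS with 2% BSA, and use it for controls too. Expect roughly four to six times less Env-deleted binding, with capture largely intact. Leave it out only if your nanobody recognizes mannose or you want to include the cells' own adhesion.

On the day, equalize the stocks using your p24 values. Put 3 × 10⁷ washed bacteria in each tube, and give each strain each particle type, both with and without sugar. Cover 2.5–20 µL of concentrated stock while holding the final volume constant.

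Allow 4–5 hours at 4°C, although other conditions might work as well. Then wash the cells. I suggest two 1 mL washes in cold binding buffer, a detail that has not been validated. Fix in 4% formaldehyde and measure the percentage of fluorescent bacteria. Keep the dose that best distinguishes capture from both the Env-deleted and empty-vector signals.

The approach rests on little data, so inspect your paired tubes. Sugar should leave Env-deleted binding low and alike on both strains, while hardly affecting Env-bearing binding to the display strain. If background stays high, vary its concentration.

Present all four values, and judge the anchor by display minus empty-vector signal with Env-bearing particles. Sugar may nudge that control upward, so never drop it. Finally, stain a separate aliquot for FLAG. Even under selection, perhaps only a third of cells will display the nanobody, which limits the positive fraction.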